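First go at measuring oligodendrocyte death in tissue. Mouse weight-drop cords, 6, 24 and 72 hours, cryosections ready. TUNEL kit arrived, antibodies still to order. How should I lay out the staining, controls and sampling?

I'd combine TUNEL with rabbit Olig2, mouse CC1 and DAPI. Olig2 identifies the lineage, while CC1 picks out mature cells but can also label reactive astrocytes and, by 24 hours, grey matter neurons near the lesion. Require both markers, or you could count dying neurons as oligodendrocytes. With green TUNEL, use cross-adsorbed 568 and 647 secondaries. Choose anti-IgG2b for CC1 and add a mouse-on-mouse block, because injured cord is full of endogenous IgG.

Pilot on spare 24-hour sections. Fix in 4% paraformaldehyde for 15 minutes if unfixed, permeabilise in 0.2% Triton, and run TUNEL, usually for an hour at 37°C. Avoid proteinase K, which can destroy epitopes. Then apply primaries overnight at 4°C, starting around 1:100 for CC1 and 1:300 for Olig2.

Include DNase-treated, no-TdT and secondary-only sections, plus single stains and laminectomy shams. Use injured tissue for the negative controls, since blood autofluoresces, and mix time points within each batch. Shams won't reveal neuronal CC1, so check it against NeuN in injured sections at each time point.

Aim for five or six mice per group, sampling every 400 to 500 µm to 2 mm either side of the epicentre. Count blind, separating grey and white matter, with the mouse as your replicate. Confirm in z-stacks that each TUNEL nucleus belongs to the labelled cell.

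Report surviving oligodendrocyte density too, because dying cells lose their markers. TUNEL also labels necrosis, so add rabbit cleaved caspase-3 with CC1 and goat Olig2 on adjacent sections if you want to claim apoptosis.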